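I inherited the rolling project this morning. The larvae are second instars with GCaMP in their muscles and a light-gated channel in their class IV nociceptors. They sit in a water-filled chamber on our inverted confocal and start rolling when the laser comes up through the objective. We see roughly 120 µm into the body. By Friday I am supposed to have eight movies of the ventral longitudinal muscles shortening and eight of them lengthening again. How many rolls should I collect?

The natural first try is sixteen, expecting an even split. But larvae roll toward the side where their nociceptors are stimulated, so roughly four in five movies will show the near muscles contracting into the bend, whichever way the animal spins. At about six rolls per relaxing view, I need around fifty. Alternatively, I could activate the downstream Goro neurons, which can give both views. The ratio is not well established across preparations, so I will label each movie as contracting or relaxing as I go and adjust my total.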